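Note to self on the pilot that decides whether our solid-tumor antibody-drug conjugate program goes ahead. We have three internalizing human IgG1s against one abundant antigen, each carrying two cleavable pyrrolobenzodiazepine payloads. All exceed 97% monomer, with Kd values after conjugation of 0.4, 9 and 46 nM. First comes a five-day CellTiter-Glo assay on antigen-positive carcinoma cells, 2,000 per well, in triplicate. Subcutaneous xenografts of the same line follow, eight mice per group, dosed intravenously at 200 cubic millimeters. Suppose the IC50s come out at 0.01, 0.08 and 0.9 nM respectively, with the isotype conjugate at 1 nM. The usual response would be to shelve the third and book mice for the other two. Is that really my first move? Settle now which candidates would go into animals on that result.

Your third conjugate looks ninety times weaker than the first and no better than the isotype, so I first wonder whether it is defective. Aggregation is unlikely at over 97% monomer, payload loading is matched, and binding was measured after conjugation. Could affinity alone explain it? Taking equilibrium binding as a rough guide, the first two reach their IC50s at about 2.4% and 0.9% receptor occupancy. A 46 nM binder needs about 0.4 to 1.1 nM to match that. So a perfectly functional third conjugate would land just where nonspecific killing takes over, and the tie with the isotype cannot tell you whether it works.

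What concentration would it meet in a mouse? Assuming 1 mg/kg, a 20 g animal and 1 mL of plasma, you start near 130 nM. Free concentration in the tumor will be much lower, but it would have to fall below about 1% of that to miss the occupancy above. At an assumed 5 nM, the third would occupy about 10% of its receptors. A lower dose narrows that margin, but I can't dismiss it on potency.

That still leaves out distribution. Your 2,000 cells all sit in the same bath, whereas a tumor is supplied through vessel walls. Assuming a million antigens per cell and 200 million cells per mL, it holds about 330 nM of binding sites, continually renewed as antibody is internalized. That sink could trap the 0.4 nM binder near vessels, spending a very potent payload on cells already lethally dosed, while the 46 nM binder travels farther. Bystander diffusion of released payload could reduce that advantage, and a saturating dose could erase it, but pyrrolobenzodiazepine toxicity usually prevents such doses. The ranking could therefore flatten or reverse, and finding out costs eight more mice per dose level.

On that result I would put all three into animals at the same tolerated dose, with a matched isotype conjugate group to show whether any response is targeted. I'm confident that the plate result would not justify shelving the third, though which one wins in the tumor remains open.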